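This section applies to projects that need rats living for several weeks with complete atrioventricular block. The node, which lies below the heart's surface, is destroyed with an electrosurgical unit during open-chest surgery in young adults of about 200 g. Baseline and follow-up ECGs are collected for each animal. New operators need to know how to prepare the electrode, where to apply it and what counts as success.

1. Polish a 0.8 mm wire to a rounded end and tape it to the pencil with insulating tape. Width matters because a 2 mm end usually catches the aorta, with fatal results.
2. Under approved anesthesia, analgesia and ventilation, enter the right third intercostal space. Move the auricle with a cotton swab, since forceps can injure it.
3. Set the electrode lightly between the fat pad and aorta, clear of the aortic wall. **Do not pierce the heart.** Surface heating reaches the node, whereas a live needle sticks and opens an often lethal tear as it leaves.
4. Coagulate at 20 W for 5 seconds, piloting this setting because generators differ.
5. Look for AV dissociation. If it is absent after a minute, repeat once.
6. Observe for two hours, when deaths and returning conduction are likeliest.
7. Take five-minute ECGs at weeks one, two and four, since immediate block may fade.

Experience elsewhere is mixed. Before scaling up, check what fraction of all your operated rats survive with lasting block.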